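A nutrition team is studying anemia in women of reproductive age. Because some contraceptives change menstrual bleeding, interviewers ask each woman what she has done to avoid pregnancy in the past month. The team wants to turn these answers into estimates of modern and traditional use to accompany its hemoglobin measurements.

Describe every unmentioned method to every woman, and ask whether she uses it. If a share p uses a method, a fraction v volunteers it, and prompts recover a fraction r of the remainder, reporting rises by p(1 − v)r. Even for implants and injectables, v can be low enough that reports double. Modern gains can therefore rival traditional gains when all methods count. Counting only each woman's most effective method removes traditional reports from modern users, so expect modern gains to lead. Evidence is mixed, so compare answers before and after prompting locally.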